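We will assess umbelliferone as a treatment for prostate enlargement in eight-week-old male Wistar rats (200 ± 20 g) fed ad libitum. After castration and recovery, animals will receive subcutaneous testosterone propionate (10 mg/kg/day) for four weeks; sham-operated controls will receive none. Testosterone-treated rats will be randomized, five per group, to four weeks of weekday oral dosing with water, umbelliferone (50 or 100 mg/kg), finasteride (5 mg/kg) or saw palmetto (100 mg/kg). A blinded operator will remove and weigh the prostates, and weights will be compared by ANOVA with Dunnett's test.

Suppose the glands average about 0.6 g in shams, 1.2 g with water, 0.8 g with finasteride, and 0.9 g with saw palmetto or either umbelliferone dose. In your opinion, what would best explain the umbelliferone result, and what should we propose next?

From the prostate's point of view, the first question is whether androgen keeps arriving. Your schedule could mean that testosterone stops before oral dosing begins. In a castrated rat, the gland would then start involuting within days of the injected depot running out, and you would be measuring regression. However, several weeks without androgen should leave it well below sham weight. Your water group is twice sham weight, which argues for sustained stimulation, and the finasteride response fits that. Do state the overlap explicitly.

Umbelliferone probably reaches the gland in brief pulses, because it is rapidly conjugated and cleared, with longer gaps at weekends. That could limit its effect, but would not create an apparent benefit. Could the rats simply be eating less? Explaining a 25% smaller gland despite injected testosterone would take a conspicuous growth deficit, which is unlikely and would show in their body weights.

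I would read this as real, partial inhibition of androgen-driven enlargement, with umbelliferone removing about half the excess weight, against two-thirds for finasteride. Reduced testicular testosterone production cannot explain it in castrated animals. The matching doses suggest a plateau or a shallow response that five rats cannot resolve, and weight alone does not establish 5α-reductase inhibition.

Next, I would propose histology with proliferation and apoptosis markers, to distinguish less tissue from less stored secretion, together with serum testosterone, prostatic dihydrotestosterone and androgen receptor targets. Then test lower doses, such as 10 and 25 mg/kg alongside 50, in established enlargement with testosterone maintained throughout.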